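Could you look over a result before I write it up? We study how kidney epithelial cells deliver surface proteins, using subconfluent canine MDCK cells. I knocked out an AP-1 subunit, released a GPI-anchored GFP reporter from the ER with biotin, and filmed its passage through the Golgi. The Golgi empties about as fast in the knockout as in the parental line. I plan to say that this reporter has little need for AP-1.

Repeat the comparison with and without nocodazole before you say that. When AP-1 is lost, microtubule-dependent tubules can drain the Golgi of apparently unsorted cargo, so a real defect can leave your curve unchanged.

Give both lines 10 µM nocodazole for four hours before biotin, and maintain it. Confirm that the stacks scatter and that parental cells still export. This matters because the evidence comes mainly from HeLa cells and may not transfer to MDCK.

Film for two hours, masking every stack with a Golgi marker and measuring arrival separately. Fit the decline from the peak to F(t) = A·exp(−t/τ) + C. Across independent experiments, calculate τ(knockout)/τ(parental) for each condition. A larger ratio in nocodazole suggests a bypass.

With microtubules intact, also release a cargo that normally travels separately, such as the cation-dependent mannose 6-phosphate receptor. Extra tubules carrying both reporters suggest failed sorting.

A delay in nocodazole would establish a role in microtubule-independent export, without giving AP-1's share of normal traffic. For now, you can claim only that bulk exit speed is preserved.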